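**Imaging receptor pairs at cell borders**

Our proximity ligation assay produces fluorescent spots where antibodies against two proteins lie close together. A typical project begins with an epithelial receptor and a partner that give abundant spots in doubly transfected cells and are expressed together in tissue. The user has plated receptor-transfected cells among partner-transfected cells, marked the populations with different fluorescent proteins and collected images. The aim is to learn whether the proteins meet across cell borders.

1. Add a co-culture whose receptor cells also express partner. The receptor may need that local copy to engage a neighbour's, so singly transfected populations can give consistently empty borders.
2. Use one species' partner in the receptor cells and another species' in the neighbours. Otherwise, spots arising within one membrane will be indistinguishable from those spanning two.
3. Pair the receptor antibody with one specific for the neighbours' orthologue. Choose extracellular epitopes so that the probes can meet.
4. Include empty-vector neighbours to check cross-reactivity, and omit receptor in another well to measure background.
5. Count spots per length of border between the two populations, with and without partner in the receptor cells. Match receptor and neighbour expression, because abundance alone affects counts.
6. Read the two conditions together. Signal above controls only with added local partner supports a requirement for it. Two negatives mean only that nothing was detected here.

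Evidence for this requirement is limited and comes from precipitating overexpressed proteins, so check each pair. Spots show proximity and cannot establish direct binding.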